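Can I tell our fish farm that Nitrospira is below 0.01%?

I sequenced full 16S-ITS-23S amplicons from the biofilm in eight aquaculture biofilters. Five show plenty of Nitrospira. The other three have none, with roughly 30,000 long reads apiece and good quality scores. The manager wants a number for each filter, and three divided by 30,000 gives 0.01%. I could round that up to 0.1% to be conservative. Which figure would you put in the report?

**Accepted answer:** I would use neither. Your formula leaves out how well the organism is recovered compared with everything else in the biofilm. Call that r, and the ceiling becomes about 3/(N × r). Your tenfold cushion amounts to assuming that r is at least 0.1, yet it can be close to zero. With these long amplicons, a genus holding ten percent or more of the community can vanish from the table. The five positive filters offer no guarantee, since their strains may amplify or classify differently.

A usable number has to come from a second assay on the same extracts, with other primers. Choose short-read 16S sequencing, or run Nitrospira 16S qPCR beside total bacterial qPCR. Include a known positive and your extraction blanks. If a filter gives signal well above the blanks, its long-read result was a false negative. If it stays negative, quote the detection limit validated for the new assay, as a proportion of 16S copies.

Two further checks help locate any loss. First, assign taxonomy to the reads before length selection and denoising, then examine unclassified variants and close relatives. This can uncover discarded or misnamed reads, although it cannot reveal molecules that never amplified. Second, take a known mixture, ideally with biofilter strains including Nitrospira, from extraction through classification, and confirm that each member shows up. That clears only the strains in the mixture. It is worth doing because the evidence for severe dropout is thin and labs disagree, so your setup may or may not be affected.

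If the report must go out now, write: "Nitrospira was detected in five of eight filters. It was not detected in the other three at about 30,000 reads each, but this technique can overlook abundant organisms, so their levels are unknown." Five of eight is a minimum, and anything missed will have raised the other genera's percentages and lowered apparent diversity.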